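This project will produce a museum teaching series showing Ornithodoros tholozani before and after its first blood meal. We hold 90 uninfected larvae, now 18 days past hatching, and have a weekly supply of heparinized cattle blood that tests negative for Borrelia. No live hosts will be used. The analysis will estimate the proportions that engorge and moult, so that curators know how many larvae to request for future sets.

Estimates will come from larvae immersed in blood, because this stage feeds poorly across membranes, apparently owing to its size. We will submerge five per tube in 100 µL of blood overnight at 35°C, rinse them three times with phosphate-buffered saline, dry them, and keep each fed specimen in its own ventilated tube. Engorgement and mortality will be calculated over all larvae exposed, and moulting over those engorged. As the ideal duration is unsettled, we will log the hours for a few initial tubes and continue once these yield nymphs.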